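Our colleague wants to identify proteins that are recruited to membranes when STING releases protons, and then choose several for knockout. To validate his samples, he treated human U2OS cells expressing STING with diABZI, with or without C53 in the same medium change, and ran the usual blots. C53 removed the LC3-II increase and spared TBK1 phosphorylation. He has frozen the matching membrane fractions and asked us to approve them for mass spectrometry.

We recommend preparing new samples. When both compounds arrive together, STING can stall in puncta ahead of the Golgi while continuing to activate TBK1. His blots thus establish only that lipidation and TBK1 signaling are separable. Any protein needing STING to reach the Golgi or later vesicles could appear proton-dependent, and the knockouts would inherit that error.

He should first image a two-hour agonist time course at 30-minute intervals, calculating the fraction of STING intensity on GM130 in each cell. For the new preparation, C53 should follow diABZI when that fraction crests, before LC3 puncta emerge. With 1 µM diABZI, this should be about 60 minutes. Harvest belongs at two hours, alongside single-compound and co-treated controls.

Approval should depend on companion confocal images showing STING entering and exiting the Golgi despite C53, with lyso-pHluorin brightening suppressed. Experience elsewhere with the stall is mixed, so he should also image his original condition. Even the revised comparison will yield only candidates, because C53 may have other effects.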